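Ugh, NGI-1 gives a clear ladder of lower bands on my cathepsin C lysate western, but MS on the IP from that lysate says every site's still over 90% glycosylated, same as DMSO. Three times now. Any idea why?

Your IP is probably missing the underglycosylated forms. The western sees denatured protein, whereas the IP antibody may favour folded or mature cathepsin C, including protein made before treatment. That can inflate occupancy even at sites far from the epitope, and every repeat would share the bias. Blot equivalent amounts of input, unbound fraction and eluate.

- If the ladder stays unbound, heat the lysate in 1% SDS and dilute tenfold into Triton buffer, then IP with your western antibody or a tag.
- If it reaches the eluate, check that any gel slice includes the lower bands, skip glycopeptide enrichment and count the unmodified peptides. PNGase F in oxygen-18 water separates true occupancy from earlier deamidation.
- If it's in neither, boil the beads, including any preclearing beads, in sample buffer.

Failing that, skip the IP and run targeted MS on a PNGase F-treated lysate digest.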